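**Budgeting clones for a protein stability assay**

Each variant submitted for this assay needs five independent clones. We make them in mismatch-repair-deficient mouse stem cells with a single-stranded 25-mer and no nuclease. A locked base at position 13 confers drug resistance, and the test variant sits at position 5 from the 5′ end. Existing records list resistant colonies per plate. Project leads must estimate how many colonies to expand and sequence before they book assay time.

Most people would budget five colonies plus spares, but with a plain oligo most lack the variant, apparently because an internal cut removes it.

1. Order phosphorothioates at linkages 5–6, 6–7 and 7–8. Protection must adjoin the variant, since terminal blocks fail and blocks further inward leave cleavable bonds.
2. Measure the double-edited fraction p in a pilot, because the evidence covers only one locus.
3. Budget n colonies so that Binomial(n, p) reaches five with 95% probability. Ten suffice when p is at least 0.7, whereas a plain oligo may need around eighty.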